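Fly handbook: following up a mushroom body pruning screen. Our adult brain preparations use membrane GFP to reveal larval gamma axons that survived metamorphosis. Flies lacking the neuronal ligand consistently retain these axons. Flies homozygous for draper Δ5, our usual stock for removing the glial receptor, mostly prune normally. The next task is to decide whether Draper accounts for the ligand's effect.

Test a Draper protein null before crossing in another receptor mutant.

1. Read the breakpoints. Δ5 reduces transcription but leaves some protein, which can hide most of Draper's role in pruning. Strong defects elsewhere do not make it null.
2. Blot early pupal brains beside wild type and, if available, a confirmed null, which exposes cross-reacting bands. Check the epitope, since C-terminal antibodies miss N-terminal fragments. Which forms persist in Δ5 is unsettled.
3. Obtain a coding null affecting every isoform, and verify protein loss. This matters most, because even a CRISPR frameshift can spare a shorter product.
4. Dissect that null, Δ5, the ligand null and wild type together, so that penetrance and severity are comparable. Use anti-Fas2 to check the GFP result and rescue to exclude background effects.
5. Drop the search for a redundant receptor if the two nulls match, since the gap is explained. Binding and co-receptors remain open questions. If a gap persists, build doubles with the verified null, because either a shared or a parallel pathway can enhance Δ5.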